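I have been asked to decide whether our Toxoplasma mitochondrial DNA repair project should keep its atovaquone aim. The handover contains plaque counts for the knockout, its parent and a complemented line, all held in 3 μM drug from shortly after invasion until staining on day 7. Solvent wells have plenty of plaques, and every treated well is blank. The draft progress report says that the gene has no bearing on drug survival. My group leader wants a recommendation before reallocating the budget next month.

My recommendation depends on whether those blanks mean death. A repair mutant can survive atovaquone while growing too slowly to make a plaque in a week, so identical zeros could conceal a severalfold difference.

I need a longer run before deciding. I will seed 500 tachyzoites per well, allow 4–5 hours for invasion, then replace the medium with drug or solvent and leave it on. On days 5 and 7, I will search spare treated plates at high magnification for healthy vacuole clusters. One treated set gets fixed on day 5 to catch fast growth, and separate solvent plates get fixed while countable, on days 5–7. The main treated plates stay undisturbed until about day 12, when I will fix all three lines together. Survival is 100 × treated plaques / solvent plaques for each line.

If the knockout gives more late plaques than its parent, the aim stays, especially if complementation reduces the excess even partly. The timing rests on one mutant lineage, so my spares will guide it. Meanwhile, I will mark the report's conclusion as unresolved.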